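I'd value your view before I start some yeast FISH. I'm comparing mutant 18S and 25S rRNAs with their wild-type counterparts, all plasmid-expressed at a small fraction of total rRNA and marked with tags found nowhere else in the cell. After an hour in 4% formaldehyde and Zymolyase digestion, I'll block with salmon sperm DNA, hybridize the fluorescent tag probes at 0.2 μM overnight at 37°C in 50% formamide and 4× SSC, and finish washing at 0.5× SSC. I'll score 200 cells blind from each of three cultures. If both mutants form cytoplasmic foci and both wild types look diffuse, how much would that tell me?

My first thought is that the tagged molecules are heavily outnumbered. A yeast cell has roughly 200,000 ribosomes, so if around 1% carry a tag, there are about 2,000 targets amid a hundredfold excess of ordinary rRNA. Probe retained on just 1% of the untagged molecules would rival the true signal. However, the tags are unique, and 50% formamide at 37°C followed by a 0.5× SSC wash should strongly disfavour short, accidental matches, while the carrier DNA reduces general sticking.

More decisively, each mutant and its wild type share the same probe and the same endogenous RNA. Binding to bulk ribosomes would give a cytoplasmic haze in both. To produce false foci, both mutants would have to gather untagged material into bright spots while being only a small fraction of the rRNA themselves, which is much less likely than the tagged RNA concentrating there. Background could contribute to the diffuse wild-type signal, and an untagged strain would show how much.

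Could the probe run out? Roughly 20 μl at 0.2 μM holds about 2×10^12 molecules, against about 2×10^9 targets in a million cells. That is a thousandfold excess, with ample time overnight to reach them. I also wonder whether a brighter wild-type haze could hide equivalent foci if the mutants are less abundant. That would require the mutant spots to be faint relative to the wild-type cytoplasm, which is easily seen by comparing unsaturated images at the same exposure.

I would take the result as good evidence that both mutant rRNAs, or their tag-bearing fragments, concentrate in cytoplasmic foci in a way their wild-type counterparts do not. It would not establish that these are P-bodies, that both mutants occupy the same structures, or that degradation happens there. Those claims would need marker colocalization and decay measurements.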